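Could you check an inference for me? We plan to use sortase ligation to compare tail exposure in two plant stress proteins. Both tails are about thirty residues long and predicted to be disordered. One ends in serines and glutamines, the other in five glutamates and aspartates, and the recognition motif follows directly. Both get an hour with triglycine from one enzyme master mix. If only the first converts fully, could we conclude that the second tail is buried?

Inactive enzyme would be the usual worry, but full conversion of the first protein from the same mix would dispose of that. My concern is that you are using a reaction rate to measure exposure while also changing the residues that border the enzyme's target. An enzyme encounters those residues as it binds, so two equally exposed sites can react at quite different speeds.

Your second protein puts five acidic residues against the motif. Such a run can make sortase ligation slow and incomplete even in a disordered tail, possibly by hindering the motif's leucine from entering the enzyme's hydrophobic pocket. The evidence is narrow, so for your proteins this is a suspicion. If it holds, though, you would report a freely moving tail as buried.

Flexibility alone is no reason to omit a spacer, so rebuild both proteins with one before the motif. After an acidic run, a single glycine can give over 90% conversion in four hours. For your shorter assay, use ten residues of glycine and serine, which can bring completion within 30 minutes. Start with 50 µM protein, 10 µM heptamutant sortase and 10 mM triglycine at room temperature, and follow the old and new constructs by intact mass every half hour for four hours. Rescue would implicate the junction, but a spacer can also relieve crowding, so test burial separately by NMR.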